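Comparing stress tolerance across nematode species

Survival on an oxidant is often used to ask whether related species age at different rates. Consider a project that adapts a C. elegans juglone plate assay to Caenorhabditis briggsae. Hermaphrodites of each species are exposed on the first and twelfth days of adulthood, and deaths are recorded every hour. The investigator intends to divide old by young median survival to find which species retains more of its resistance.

The denominator rests entirely on first-day adults. In C. elegans, these can be more juglone-sensitive than twelfth-day adults, with resistance cresting near day 3. The ratio can thus confuse early gains with slow aging. Assay each species on days 1, 3, 5, 8 and 12, and divide by its own highest median. Repeat with heat and paraquat, because survival reflects both defenses and absorbed dose, and juglone uptake remains unmeasured. Evidence is mixed even within C. elegans, so establish the C. briggsae curve directly.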